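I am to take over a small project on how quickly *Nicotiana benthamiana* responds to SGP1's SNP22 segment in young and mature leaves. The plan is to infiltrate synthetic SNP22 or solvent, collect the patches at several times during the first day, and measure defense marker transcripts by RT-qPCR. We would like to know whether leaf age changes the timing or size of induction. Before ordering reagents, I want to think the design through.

These numbers arise when cells perceive the peptide and accumulate defense transcripts, which then cross the qPCR threshold earlier than in solvent-treated tissue. The patch does not have to die for that to happen.

I do remember a catch with this segment. It causes no obvious death as a free peptide, yet it kills visibly when carried on His-tagged maltose-binding protein. That matters if someone takes a healthy patch to mean that death needs more of SGP1. They would first need a dose series and a 1 µM fusion tested against carrier alone.

My project makes no claim about death, though. It measures transcripts, and free SNP22 induces defense genes without a carrier, so green patches will be no reason to distrust the reagent.

What I need is ordinary care, with a solvent control for every age and time, stable reference genes, checked primer efficiencies and independent plants. I will order the free peptide and compare normalized induction between leaf ages as planned.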